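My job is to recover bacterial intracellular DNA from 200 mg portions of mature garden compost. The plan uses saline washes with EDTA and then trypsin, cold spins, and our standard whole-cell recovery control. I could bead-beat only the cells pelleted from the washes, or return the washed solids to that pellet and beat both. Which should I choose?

Putting particles back before lysis gives me pause, because they may bind DNA or protect cells. In alkaline, organic-poor sediment, that step can lose more than it adds. The harm depends on losses exceeding the contribution of attached cells.

But this is compost, where these washes followed by combined lysis tend to recover more, and are the recommended start. Labs' results vary, so I'll read our usual recovery control, but I have no reason to discard the solids.

I'll wash for 5 minutes with 5 mM EDTA, then with 0.125% trypsin followed by its inhibitor, collect the cells, and bead-beat them with the solids.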